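A light-scattering peak at 400–500 nm can come from gene delivery particles only 100–150 nm wide. I've been reading that they cluster in plain neutral buffer once serum proteins have been purified away, probably sticking through surface sugars. Their negative charge doesn't prevent it.

Something similar troubles recordings from overexcitable fly synapses. Each small spontaneous voltage blip is taken as one vesicle's worth of transmitter, but many probably represent several. Dividing a full response by that oversized unit gives too few vesicles. Both measurements pass off a bundle as one item.

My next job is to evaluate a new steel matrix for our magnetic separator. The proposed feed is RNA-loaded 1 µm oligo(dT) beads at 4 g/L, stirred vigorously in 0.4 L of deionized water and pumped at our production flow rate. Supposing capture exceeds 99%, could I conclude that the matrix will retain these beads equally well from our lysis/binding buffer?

I'd be assigning the behaviour of whatever is in the feed to a single unit, without having seen that it is single. Like the delivery particles, my beads could associate despite their charge. Like the voltage blip, the resulting object would be an oversized reference for everything calculated afterwards. Magnets catch agglomerates more readily, so I might approve a matrix that leaks in production.

Neither reading tells me which liquid is worse, but for these beads that is known. Water gives about 6 µm within minutes at my concentration, while buffer with 0.5 M LiCl and 1% SDS keeps them near 1.1 µm, probably thanks to the SDS. Success in water therefore wouldn't establish success in production. I'll use the real buffer, sonicate for a minute at roughly 50 kW/m³ before each run, and size the feed at five-minute intervals, sonicating again if it drifts.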